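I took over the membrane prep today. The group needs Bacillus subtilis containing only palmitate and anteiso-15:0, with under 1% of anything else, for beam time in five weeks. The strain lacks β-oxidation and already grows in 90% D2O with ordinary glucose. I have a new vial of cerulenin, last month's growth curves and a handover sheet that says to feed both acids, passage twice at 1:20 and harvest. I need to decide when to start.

I can see why the sheet says twice, since 1/400 is below 1%. But that only accounts for old chains, and I can't assume the cells stop making new ones immediately. Clearance and adaptation could take five to eight passages. That figure isn't firmly established, so I'll start this week and let measurements decide.

The essential booking is GC/MS time for methyl esters from every passage. I'll watch the iso chains and anteiso-17:0, and check the spectra for partly deuterated versions of my two acids, which would be cell-made.

The new vial needs titrating around 50 µg/mL, and I'll prepare the inhibitor fresh for each inoculation. I'll use 8 mg/L of each acid with 10 g/L fatty-acid-free albumin, transferring at OD600 0.8–1.0. Each round gets a cerulenin flask without fatty acids. Growth there, or stalled native peaks, sends me back to the inhibitor. A clear flask won't prove replacement.

I'll stop when native chains measure below 1%, then analyze the harvest for its actual ratio.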